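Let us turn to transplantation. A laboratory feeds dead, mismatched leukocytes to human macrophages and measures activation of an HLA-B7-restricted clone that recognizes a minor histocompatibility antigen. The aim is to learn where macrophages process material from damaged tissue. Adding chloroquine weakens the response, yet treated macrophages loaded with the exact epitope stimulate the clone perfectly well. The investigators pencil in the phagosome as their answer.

Before accepting that, measure HLA-B7. In dendritic cells, chloroquine can reduce surface HLA-A2 without disturbing the peptide control, probably because that control is saturated. Whether macrophages behave likewise needs checking. Stain after the same exposure, remove background, and divide drug by vehicle. A decline means you cannot distinguish faulty processing from fewer presenting molecules.

Next, compare proteasome and cathepsin S inhibitors that preserve HLA-B7 and viability, supplying the dead cells with and without simultaneous LPS. TLR4 signals may make presentation require the proteasome, so each activation state gets its own answer.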